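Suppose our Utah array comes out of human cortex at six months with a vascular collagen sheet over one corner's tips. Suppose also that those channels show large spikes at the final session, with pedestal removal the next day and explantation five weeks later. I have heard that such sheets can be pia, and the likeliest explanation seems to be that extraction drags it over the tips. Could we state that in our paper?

You could offer it only as a possibility, as follows from how the specimen arises.

The shanks enter cortex through pia, which contains collagen and vessels. That original membrane can be present on the tips of an explanted human array. Scar also contains fibrillar collagen, so second-harmonic brightness cannot separate them.

Pia, however, brings along a vessel pattern that predates implantation. Therefore, image the uncleaned sheet by second-harmonic generation, trace its vessels, and superimpose them, with the electrode grid, on the pre-insertion photograph. Coinciding routes establish that some of it is pia, without excluding scar.

Those routes would coincide whether extraction dragged the membrane down or the array had earlier backed out into it. Timing must therefore come from recordings, so plot the corner's spike amplitudes across sessions. Large spikes argue against failed penetration, but support displacement at extraction only if they persist until just beforehand. Yours would stop five weeks and one operation too early.

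If the vessels agree, write that the sheet contains native pia and that when it reached the tips is unresolved.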